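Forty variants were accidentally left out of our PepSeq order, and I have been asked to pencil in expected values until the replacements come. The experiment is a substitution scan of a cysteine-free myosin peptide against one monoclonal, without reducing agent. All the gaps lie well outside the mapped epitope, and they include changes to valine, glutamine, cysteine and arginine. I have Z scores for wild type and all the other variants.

Copying the wild-type score into every gap would probably overestimate the cysteine variants, and adding a dimer bonus would be worse. One cysteine usually reduces enrichment here, however remote the epitope is.

I will take the median variant-to-wild-type Z ratio among measured flanking cysteines and multiply wild-type Z by it for those gaps. This also checks a tendency known from few antibodies. The remaining gaps get the wild-type value, with broad intervals drawn from the other flanking variants, since these can swing either way regardless of amino acid. I will label everything as estimated.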